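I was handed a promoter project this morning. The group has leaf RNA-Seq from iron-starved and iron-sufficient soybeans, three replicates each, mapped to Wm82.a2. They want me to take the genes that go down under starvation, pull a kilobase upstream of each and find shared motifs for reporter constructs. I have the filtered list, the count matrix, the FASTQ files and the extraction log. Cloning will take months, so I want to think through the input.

Counts like these come from libraries that always retain some rRNA, even after poly(A) selection, and the amount varies between preparations. Wm82.a2 gives those reads somewhere to land, since dozens of its gene models are really ribosomal DNA. If the starved samples carried less, the whole block could pass as repressed, perhaps making up a quarter or a third of my input. Worse, repeated DNA often has similar flanks, so a motif finder could return a convincing signal unrelated to iron. Filtering on P value, fold change, abundance or splice variants would not protect me.

My most important job is therefore to identify those models by sequence. I'll compare every transcript with nuclear, chloroplast and mitochondrial rRNAs, flag at around 90% identity over 100 bases, and read the borderline alignments myself. Then I'll give the group their up and down totals, both including and excluding the flags. Ribosomal protein genes stay in under their own label because they make real mRNA.

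Next I'll compute f = rRNA-matching reads / total reads for each library, with no read counted twice, and plot it against treatment and extraction batch. On an mRNA-normalized scale, the flagged models should move by about f/(1−f) in starved leaves divided by the same quantity in controls.

I'll then delete the flagged rows, keep one entry per locus, and redo normalization and testing. RPKM becomes 10^9 × count / (length in bases × mapped non-rRNA reads), with the abundance cutoff applied to the higher group's mean. Survivors that track f within a treatment need another look, as they could be missed rDNA or preparation effects. Only then will I extract promoters.

The support for this procedure is thin, so I'll run the motif search on both lists and see what disappears. Whether iron actually affects rRNA is a separate question for an assay on unselected RNA.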